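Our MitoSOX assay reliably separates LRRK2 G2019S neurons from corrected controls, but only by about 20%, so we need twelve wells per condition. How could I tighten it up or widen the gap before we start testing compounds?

I'd first try 24 to 48 hours in antioxidant-free B-27, since the standard supplement can mask oxidative differences. If that isn't enough, titrate a mild rotenone challenge (about 10 to 100 nM). To reduce the noise:

- Load fresh MitoSOX at 0.5 to 1 µM for 20 minutes with identical timing, because higher doses disturb mitochondria and stain nuclei.
- Image live cells within a MitoTracker Green mask, excluding nuclei and dead cells.
- Skip edge wells and mix genotypes across the plate.

Halving the standard deviation would give three or four wells roughly the power of twelve. Use MLi-2 (100 nM) to check that the gap is reversible, and counterscreen hits with TMRM, since depolarizing compounds reduce MitoSOX uptake and can look like rescues.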